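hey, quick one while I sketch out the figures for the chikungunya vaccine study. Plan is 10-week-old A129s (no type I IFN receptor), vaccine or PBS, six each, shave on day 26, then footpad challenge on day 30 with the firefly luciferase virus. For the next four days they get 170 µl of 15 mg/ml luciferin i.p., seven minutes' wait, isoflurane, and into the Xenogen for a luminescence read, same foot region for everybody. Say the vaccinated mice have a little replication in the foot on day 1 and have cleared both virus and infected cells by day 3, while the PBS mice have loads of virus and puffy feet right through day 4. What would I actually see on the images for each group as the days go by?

The light comes from luciferase in living infected cells, so the question is whether anything else could make a cleared foot glow. Tissue and luciferin give very little background, and with no excitation light there's no autofluorescence to contend with. Swollen tissue won't add enough to rival replicating reporter virus, which should be orders of magnitude brighter. Leftover enzyme shouldn't mislead you either, since firefly luciferase turns over within hours and you're assuming the infected cells are gone.

Swelling could alter substrate delivery, and seven minutes may be slightly before peak signal. But your dose is about 2.5 mg per mouse, roughly 100 to 130 mg/kg, and modest delivery differences won't hide a gap this large.

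So I'd expect the vaccinated mice to show a small, faint spot on the injected foot on day 1, fading on day 2 and reaching background on days 3 and 4. The PBS mice should have a bright foot from day 1 that intensifies or plateaus and stays strong through day 4, probably with signal spreading up the leg and beyond, given the missing interferon receptor. Use one shared logarithmic radiance scale so the faint early spot stays visible, and shorten exposures if the PBS feet saturate.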